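A Cre driver is meant to delete a gene throughout a chosen class of cells. Use Htr3A-Cre to remove NMDA receptors from mouse interneurons, though, and many labelled cells still have receptor currents. We don't know why. Treat them all as knockouts, and you underestimate what the receptor does.

Now take cultured cells given four plasmids in one mixture. You might expect a cell expressing one to express them all, but many don't, again for unknown reasons. Trust a single marker and you overcount the fully equipped cells. In each case, introduced DNA is credited with working in more cells than it does.

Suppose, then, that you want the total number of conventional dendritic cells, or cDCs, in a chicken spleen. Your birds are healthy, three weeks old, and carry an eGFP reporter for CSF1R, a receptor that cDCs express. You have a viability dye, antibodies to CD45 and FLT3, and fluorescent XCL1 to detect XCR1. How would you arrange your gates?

If you start with green cells, you too are asking a construct to work in every intended cell. Wherever it doesn't, cells get assigned to the wrong group. The reporter is your driver or your plasmid, and a dark cDC is the cell where it fails. We can't claim a common mechanism, and notice that this time the failures are thrown out, so your count errs downwards.

How far is something you have to be told. Roughly 20% of splenic cDCs in this line show little or no eGFP, yet their surface CSF1R equals that of the green ones. So begin with broad leukocyte scatter, then singlets, then live CD45-positive cells. Plot FLT3 against XCL1 binding for all of them. Set XCR1 with a fluorescence-minus-one control, and FLT3 at the lower edge of the bright cluster. That cluster is your total. Split it by eGFP afterwards if you wish, keeping both parts in the count.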